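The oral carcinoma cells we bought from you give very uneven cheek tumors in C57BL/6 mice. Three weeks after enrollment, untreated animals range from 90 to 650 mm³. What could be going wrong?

My best bet is variable injection depth or leakage, since the cheek is thin and cells easily end up in muscle or the mouth. In order, I would check:

- Delivery may vary. Have one person inject 25 to 30 µL into anesthetized mice with a 29 or 30 gauge needle, using the same landmark and depth. Confirm a bleb and wait ten seconds before withdrawing. Cold 50% Matrigel reduces leakage.
- Starting sizes may differ more than they seem. Calipers also capture normal cheek, so a reading near 100 mm³ can mean almost no tumor. Implant about 30% extra, enroll within a narrow window of CT volume, and randomize by that size. Without imaging, randomize on a fixed day and compare later absolute volumes rather than fold-change.
- Cells may settle or die while waiting. Keep them on ice, remix before loading each syringe, and finish within an hour.
- Some tumors may be partly rejected. Confirm the line is C57BL/6 derived, and use early passage, mycoplasma-negative cells.

The quickest check is to plot each mouse's growth on a log scale, discounting small caliper readings. Parallel curves point to delivery or starting size, smaller tumors in later injections suggest declining cells, and stalling or regression suggests rejection, though a mouse stuck near 90 mm³ may never have had a tumor. Cut open the smallest to check, and the largest too, because fluid or abscesses inflate volume.

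Before the next study, practice with dye in cadavers, then pilot your current dose and a threefold higher one in five mice each. If the spread persists, send technical support the lot number and curves and request a replacement vial.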